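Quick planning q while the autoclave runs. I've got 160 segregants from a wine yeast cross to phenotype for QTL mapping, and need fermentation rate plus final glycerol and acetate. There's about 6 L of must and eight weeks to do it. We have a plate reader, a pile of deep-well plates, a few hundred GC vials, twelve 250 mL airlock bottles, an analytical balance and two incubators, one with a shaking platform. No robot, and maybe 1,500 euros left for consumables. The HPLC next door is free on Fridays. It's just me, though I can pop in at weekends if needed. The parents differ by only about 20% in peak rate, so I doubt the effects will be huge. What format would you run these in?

I'd ferment in the GC vials and follow CO2 loss by weighing, assuming they're the 10 or 20 mL headspace type. Half filled with must, each loses about 0.5 or 1 g, which your balance will resolve easily. Deep-well plates mostly give you growth curves, and uneven oxygen and evaporation could swamp your effects.

Vent each septum with a fine needle, around 26 gauge, inoculate at a million cells per mL, and incubate static at 24 °C. Shaking small vented vials adds oxygen, which can shift acetate and glycerol and scatter replicates. Grow precultures in the deep-well plates and normalise them by OD. Mix all the must first and freeze it in batch-sized portions.

Spend the first two weeks on six vials of each parent, alongside two bottles of each, to check that you recover the 20% difference with a CV near 5%. The effect of shaking varies between labs and vessels, so also shake six vials of each and compare CVs for all three traits. Then run two batches of two weeks, each with every segregant once, five of each parent and four uninoculated evaporation blanks, in freshly randomised positions. That uses under 5 L and leaves a fortnight for assays and repeats.

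Weigh two or three times daily for the first four days, then daily, allowing about an hour per round. Inoculate on Monday so the peak falls midweek, and send weights and timestamps straight to a spreadsheet. Take peak rate from a smoothed curve and correct for batch before mapping.

Spin down and freeze each sample as it finishes, because air getting in afterwards can raise acetate. Measure glycerol and acetate with enzyme kits scaled down to microplates, which should fit your budget, but price them first. At about 25 minutes per injection, the HPLC is best kept for checking 30 or so samples and any that look stuck.

Static vials ferment more slowly, so allow a few more days for stragglers. If your vials are the 2 mL type, buy 10 mL ones and fill to 5 mL. Should time get tight, drop replicates before segregants, since the number of genotypes matters more for mapping.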